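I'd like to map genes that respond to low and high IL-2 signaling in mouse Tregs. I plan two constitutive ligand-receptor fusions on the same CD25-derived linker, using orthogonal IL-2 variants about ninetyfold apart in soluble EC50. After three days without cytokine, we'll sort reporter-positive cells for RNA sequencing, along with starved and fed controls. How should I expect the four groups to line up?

You are using potency in solution to set the output of a ligand that can never diffuse away. Once attached, a tighter binder needn't deliver more signal over time. It may instead engage early and cost the cell its receptors, though that explanation awaits testing.

I would provisionally expect your potent fusion to cluster near the starved cells, and the weak one to induce IL-2 target genes yet form its own group, with the fed cells the most distinct of the four. Labeling them "high" and "low" by EC50 would then turn your dose response upside down.

Because the weak variant can be the one that sustains signaling, assign levels by measurement. Evidence beyond one pair is lacking, so before sequencing, cross several affinities with CD25-derived and glycine-serine linkers. Read phospho-STAT5 at 15–18 hours after transduction and on day three, and follow reporter enrichment from day one to day five of withdrawal. Reserve "high" for a construct that maintains both signaling and growth.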